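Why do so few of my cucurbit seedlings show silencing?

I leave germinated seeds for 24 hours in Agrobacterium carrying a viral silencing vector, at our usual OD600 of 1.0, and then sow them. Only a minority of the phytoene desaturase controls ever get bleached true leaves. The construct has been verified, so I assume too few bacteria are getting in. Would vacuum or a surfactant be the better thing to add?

Try fewer bacteria first. A density suited to leaf infiltration can reduce silencing severalfold during a day-long soak, for reasons that remain uncertain.

Culture the strain with antibiotics for about 24 hours at 28°C, then transfer the cells into 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. Adjust to OD600 0.4, using stock volume = final volume × 0.4 / stock OD600. Give the germinated seeds one day in this and plant them. That alone can work without vacuum, surfactant, wounding or cysteine. Look for bleaching after about two weeks in melon or three in bottle gourd.

The best density is not established for every cucurbit, so test 0.2, 0.4, 0.6, 0.8 and 1.0 in replicate with one soak time. Track survival and keep whichever gives the most usable silenced plants per starting seed. Match each density with an empty-vector control, as heavy exposure can mimic bleaching. Then verify knockdown strength by RT-qPCR in the tissue, and at the age, you will use.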